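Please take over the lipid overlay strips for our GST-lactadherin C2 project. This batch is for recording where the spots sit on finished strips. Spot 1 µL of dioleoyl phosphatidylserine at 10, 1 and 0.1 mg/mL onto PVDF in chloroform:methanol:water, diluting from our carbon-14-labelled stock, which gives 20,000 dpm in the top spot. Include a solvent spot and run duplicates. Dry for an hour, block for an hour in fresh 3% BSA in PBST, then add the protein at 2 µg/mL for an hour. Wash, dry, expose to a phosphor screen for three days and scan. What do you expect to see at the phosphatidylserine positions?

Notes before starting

The screen records carbon-14, so I will be imaging the lipid itself, whether or not the C2 domain binds. A film of protein is too thin to stop many of those betas, and lactadherin has no enzymatic activity that could release the label. Since I am diluting the labelled stock, the spots start at 20,000, 2,000 and 200 dpm. What matters is how much stays put and whether I can detect it.

Retention deserves the most thought, because the blocker is also a mild lipid extractant. PBST contains Tween 20, ordinarily above its micellar concentration, and albumin is a lipid carrier. A short-chain or lyso lipid could largely disappear over two hours in that mixture. This one has two eighteen-carbon chains, however, so it barely enters water, fits albumin's fatty acid sites poorly, and has been dried into a porous hydrophobic membrane. Tween may remove a fair share, especially loosely stacked material in the 10 µg spot, but the upper spots could lose nine tenths and remain obvious. Anything released is diluted into the bath and should not form new spots.

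The spotting solvent wets PVDF without dissolving it, so each microlitre will wick outwards and may leave a darker rim. That changes the outline but keeps the centre where I pipetted it. Oxidation of the oleoyl chains during drying and exposure should be slight, and would not move the label on a dry strip anyway.

That leaves sensitivity. Over three days, 200 dpm amounts to about 860,000 decays within a few millimetres. The membrane will absorb many of these weak betas, but there should be enough left to register even after washing losses.

I expect three spots at the original positions in both duplicates, strong, moderate and faint in order of loading, with nothing at the solvent position. I am confident about the upper two and fairly confident about the lowest, though the steps may not be exactly tenfold. I will run it as written.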